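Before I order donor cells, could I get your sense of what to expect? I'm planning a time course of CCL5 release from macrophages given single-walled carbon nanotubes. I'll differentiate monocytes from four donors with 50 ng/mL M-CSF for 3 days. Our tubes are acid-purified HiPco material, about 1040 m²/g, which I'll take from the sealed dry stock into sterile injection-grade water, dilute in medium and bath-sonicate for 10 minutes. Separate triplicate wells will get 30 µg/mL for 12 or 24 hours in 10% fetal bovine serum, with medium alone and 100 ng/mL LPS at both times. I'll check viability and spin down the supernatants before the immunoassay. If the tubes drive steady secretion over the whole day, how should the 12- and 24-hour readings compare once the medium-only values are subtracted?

The CCL5 in the final reading has to be induced, accumulate in the medium, stay in the supernatant and reach the antibody. At the first step, endotoxin could imitate a nanotube response. A stimulating level of roughly 0.1 ng/mL would require about 3 ng per milligram of tubes. That is possible with careless handling, but gas-phase synthesis, acid purification, sealed dry storage and injection-grade water leave no obvious source. An endotoxin test with a spike control would document this, but contamination is not the likely explanation.

Once secreted, CCL5 could bind to the tubes and leave with the pellet. It is a basic protein, and the dose supplies a nominal 300 cm² of surface per millilitre. However, that surface holds roughly 30–100 µg of protein, against several thousand micrograms supplied by serum, so it will be coated before much CCL5 appears. Some selective binding may persist. A constant fractional loss would lower both readings while largely preserving their ratio. Serious distortion would require strong binding that saturates between the two harvests, or losses large enough to rival the induced signal after subtraction. Serum competition makes these less likely, and recovery of a CCL5 spike from cell-free tube suspensions would measure the loss.

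The cells can also bind and consume CCL5. To flatten the time course, they would have to clear it within a few hours, whereas it ordinarily accumulates in stimulated macrophage cultures over a day. Because the wells are separate, the first harvest removes nothing from the second.

With steady secretion, the background-subtracted 24-hour reading should therefore be about twice the 12-hour reading, comparing within each donor and subtracting the medium-only value for the matching time. An initial induction lag would push the ratio somewhat above two, and modest uptake would pull it somewhat below.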